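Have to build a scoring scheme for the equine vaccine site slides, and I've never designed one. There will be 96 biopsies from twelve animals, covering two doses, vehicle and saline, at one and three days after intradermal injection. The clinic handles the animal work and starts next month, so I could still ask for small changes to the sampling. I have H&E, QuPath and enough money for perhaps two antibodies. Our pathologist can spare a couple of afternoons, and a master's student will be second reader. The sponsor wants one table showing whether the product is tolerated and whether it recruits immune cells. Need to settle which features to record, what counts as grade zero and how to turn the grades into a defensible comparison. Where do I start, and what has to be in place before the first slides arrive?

Start by spending one pathologist afternoon defining grades with example images. For tolerance, score necrosis, ulceration, oedema, haemorrhage and vascular damage separately from 0 to 4. For recruitment, grade neutrophils, eosinophils and mononuclear cells, and count CD3 and Iba1 positive cells per mm² in QuPath, validating both on horse tissue beforehand. Assess epidermis, papillary dermis and reticular dermis separately.

Zero should mean normal untouched skin, so request one such biopsy per horse, plus prepared but uninjected skin. Ask for gentle clipping and cleaning, since shaving and scrubbing can leave microscopic ulcers and inflammation days later in skin that looks normal. Also ask for randomised positions, consistent fixation and swelling measurements.

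Fix the scheme and tolerability limits in writing, then score independently and blind. Check weighted kappa and use the second afternoon for disagreements.

Compare each dose with vehicle within horses at each day, using Wilcoxon signed-rank tests, since your n is twelve. Tabulate incidence, median grade, range and cell density, without summing features. Attribute ulcers to the product only above the control background. If controls are ulcerated, finding no difference doesn't establish epidermal safety.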